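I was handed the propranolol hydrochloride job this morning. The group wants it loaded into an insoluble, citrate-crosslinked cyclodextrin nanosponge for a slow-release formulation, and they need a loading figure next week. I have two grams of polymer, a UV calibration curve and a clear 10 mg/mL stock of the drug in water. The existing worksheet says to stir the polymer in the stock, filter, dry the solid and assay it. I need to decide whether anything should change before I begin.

My first thought is whether water will supply enough dissolved drug. With a poorly soluble compound, most of the dose sits outside a nanosponge as crystals, which is the likely reason aqueous loading can be so low. In that case I would check that the polymer tolerated ethanol, soak it in a strong ethanolic solution and filter it out.

But my stock is already clear at 10 mg/mL in water. This salt is water-soluble, so all of it is available to the network. Ethanol has no shortage to remedy here, and it would weaken binding in the cavities. The worksheet also keeps the solid, so I will not be discarding loaded particles.

I will therefore follow it as written. After stirring, filtering and drying, I will extract a weighed sample into a good solvent for the salt and read it against an extract of unloaded polymer. Subtracting the drug from the sample weight gives me the carrier mass. My reported figure will be 100 × drug mass / carrier mass, with that basis written beside it.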